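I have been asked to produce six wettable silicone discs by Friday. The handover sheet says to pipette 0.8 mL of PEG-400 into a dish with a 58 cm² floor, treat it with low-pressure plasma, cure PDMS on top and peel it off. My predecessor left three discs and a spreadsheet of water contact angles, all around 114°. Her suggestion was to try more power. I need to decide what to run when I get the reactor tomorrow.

Those angles say I am looking at bare PDMS. Before touching the power, I should work out the liquid depth: 0.8 mL over 58 cm² is nearly 140 μm. I need 20–30 μm. Plasma only reaches the surface, but the skin it makes buckles, and the troughs probably have to rest on the floor to carry the silicone. Beyond roughly 50 μm, I should expect it to stay incomplete or collapse during casting.

Tomorrow I will activate each empty dish with Ar/O2 plasma, weigh it and flood it with about 6 g of PEG. Then I will drain it under vacuum for an hour, with the opening facing downward at about 35°, and reweigh it.

Depth in micrometres is 10,000 × m/(1.123 × 58), with m in grams, so I want 0.13–0.20 g left. Heavier dishes go back to drain before treatment.

I will keep the old plasma settings and cast only on matte, closed skins. After peeling and rinsing, I will check several spots for angles of about 20° or less.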